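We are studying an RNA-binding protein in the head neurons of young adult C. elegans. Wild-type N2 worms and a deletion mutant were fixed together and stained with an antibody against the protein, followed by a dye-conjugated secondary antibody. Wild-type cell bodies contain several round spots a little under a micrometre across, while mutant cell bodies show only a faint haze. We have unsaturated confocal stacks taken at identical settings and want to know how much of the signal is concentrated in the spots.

The calculation follows from what puts light into a pixel. In a stained cell, that is antibody bound to its target plus background from nonspecific binding, autofluorescence and the detector.

With a fluorescent fusion, some spots could also be made by the tag. Although mNeonGreen is monomeric in vitro, it forms largely immobile foci by itself in some worm neuronal cell bodies, strongly when overexpressed and weakly at single copy. Moving it or lowering its dose may preserve them, so such fusions need a tag-only control and a swap to monomeric EYFP.

These animals, however, are N2. They make no fluorescent protein, and the dye arrived after fixation. That source of spots is absent, so ordinary stain quantification applies.

1. Write each pixel's intensity as I = kC + B, where C is the local amount of accessible target, k is the signal per unit of target and B is background. Proportionality requires unsaturated pixels, which you have.

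2. In the deletion mutant, C is zero. Estimate B as the mean intensity of its corresponding cell bodies. The absence of spots there also supports the antibody's specificity.

3. Subtract B from the wild-type stacks, leaving an estimate of kC.

4. Outline each cell body in three dimensions and segment its spots, using one threshold rule throughout.

5. Sum the corrected intensity within the spots and within the whole cell body. Dividing cancels k, giving fraction in spots = Σspots(I − B)/Σcell(I − B).

6. Average the cells within each worm, then report the mean and spread across worms, since cells from one animal are not independent.

7. Repeat with slightly higher and lower thresholds to see how much the answer depends on the outlines.

Report the result as the fraction of immunostaining in puncta, because it equals the protein fraction only if the antibody reaches both pools equally well.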